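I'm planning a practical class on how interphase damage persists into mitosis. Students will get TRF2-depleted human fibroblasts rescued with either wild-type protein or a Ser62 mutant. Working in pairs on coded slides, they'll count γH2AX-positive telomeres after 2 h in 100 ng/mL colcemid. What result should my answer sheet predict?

The exercise uses a waiting time as a clock: anything seen before a slow process starts must predate it. Such clocks mislead when the samples differ in something that governs the wait.

Here the wait is about four hours of arrest, and it depends on TRF2. Your students may well find extra foci in the mutant, but some Ser62 substitutions produce these with normal interphase protection, probably by hastening mitotic deprotection. The class would be calling new damage inherited.

Since a 2 h spread reports interphase only if the normal lag survives, give them untreated nuclei from each line as well. Pool counts to reach 45 nuclei and 15 spreads per line in each of three biological replicates. Check beforehand that knockdown raises nuclear foci and wild-type rescue suppresses them. Have students calculate mutant minus rescue for each preparation. Your sheet should say that a nuclear excess is compatible with inheritance, whereas normal nuclei with raised spreads indicate accelerated deprotection in mitosis.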